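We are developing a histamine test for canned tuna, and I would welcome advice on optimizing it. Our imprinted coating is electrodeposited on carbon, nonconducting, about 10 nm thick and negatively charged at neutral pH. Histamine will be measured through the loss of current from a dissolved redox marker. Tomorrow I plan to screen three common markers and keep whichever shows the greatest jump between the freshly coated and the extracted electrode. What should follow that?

Change tomorrow's selection rule, because the greatest jump may identify the worst marker. An intact coating can shut out all of them. After extraction, the thinner, leakier layer may offer almost no obstacle to ferrocenedimethanol or hexaammineruthenium. Their currents rebound impressively, but filling the cavities then changes little.

Make ferricyanide your leading candidate, at 10 mM in phosphate buffer, pH 7.4. A negative coating tends to keep its current down, and histamine can only be seen while the coating controls that current.

For each marker, measure the uncoated electrode, the fresh coating and the extracted coating. You want that third peak to recover only partway. Then rinse, stir in marker-free histamine solution until the response is steady, rinse the same way and measure again. Divide the current lost by the extracted peak. Repeat with coatings grown without histamine, and select the marker with a large fractional loss that most clearly exceeds theirs.

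Keep all three in the screen, since support for ferricyanide is limited to one other imprinted system. Move on to tuna blanks and spikes afterwards.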